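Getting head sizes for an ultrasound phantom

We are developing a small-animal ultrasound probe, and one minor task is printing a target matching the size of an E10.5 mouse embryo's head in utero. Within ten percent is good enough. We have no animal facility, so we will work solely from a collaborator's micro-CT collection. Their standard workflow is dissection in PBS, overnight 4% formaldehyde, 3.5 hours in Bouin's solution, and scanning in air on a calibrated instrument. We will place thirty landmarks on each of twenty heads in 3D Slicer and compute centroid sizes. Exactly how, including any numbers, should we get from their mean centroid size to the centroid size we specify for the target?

Taking dimensions directly from calibrated micro-CT works for rigid specimens such as adult skulls, which keep their size through preparation. It also serves comparisons among identically processed embryos, where shared shrinkage largely cancels. Neither condition holds here. An E10.5 head is unmineralised, watery tissue surrounding fluid-filled vesicles, and you need its absolute living size.

Formaldehyde can shrink such tissue, acidic Bouin's solution is likely to add to the loss, and scanning in air permits drying and partial vesicle collapse. Together these could readily exceed your tolerance, although findings on such shrinkage vary from lab to lab. Instrument calibration only ensures that the altered head is measured correctly. Averaging twenty heads reduces landmarking noise and variation in developmental stage, making those secondary concerns, but leaves the preparation bias intact.

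The collection cannot reveal its own shrinkage, so the correction must be an explicit assumption. For tissue this delicate, fixed twice and scanned without liquid support, my estimate is a linear loss of about a quarter. That implies dividing by 0.75. The resulting target would be within ten percent for true losses of roughly 18 to 32%, whereas an uncorrected target fails once the loss exceeds 10%.

Centroid size is the square root of the summed squared distances of landmarks from their centroid, so it scales linearly and needs no cube-root conversion. It does depend on landmark number and placement, which causes no difficulty when the target is defined by the same thirty points.

Multiply the mean centroid size by 1.33 and specify that value for the same thirty landmarks on the target. Record the factor as an assumed 25% linear shrinkage. I am confident that enlargement is needed, but only moderately sure this factor puts you within ten percent of the size in utero.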